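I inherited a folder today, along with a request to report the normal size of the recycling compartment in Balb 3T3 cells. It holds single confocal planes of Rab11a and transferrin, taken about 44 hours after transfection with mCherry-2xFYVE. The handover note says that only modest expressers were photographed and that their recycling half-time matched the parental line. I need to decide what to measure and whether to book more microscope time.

Cells carrying a PI3P probe can recycle transferrin on time without having a pericentriolar compartment at all. The probe competes for the lipid, with much the same outcome as blocking Vps34. So the half-time does not tell me that these cells are normal, and neither does their modest expression.

I can look for untransfected neighbours in the old images, but single planes will mislead me. Around a fifth of healthy cells keep the cluster under the nucleus. I need new stacks.

I'll load transferrin for 45 minutes in probe, mCherry-only, double C215S and untransfected cells, then stain Rab11a with γ-tubulin, and Rab5 on parallel coverslips. I'll split background-corrected Rab11a into juxtanuclear, subnuclear and peripheral fractions, and compute transferrin's three-dimensional Manders overlap with each Rab. If only the binding probe scatters Rab11a and leaves cargo in enlarged Rab5 endosomes, the label is responsible.

I know of no established safe dose, so I'll plot everything against mCherry brightness. The normal size that I report will come from probe-free cells, with EEA1 antibody marking their early endosomes.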